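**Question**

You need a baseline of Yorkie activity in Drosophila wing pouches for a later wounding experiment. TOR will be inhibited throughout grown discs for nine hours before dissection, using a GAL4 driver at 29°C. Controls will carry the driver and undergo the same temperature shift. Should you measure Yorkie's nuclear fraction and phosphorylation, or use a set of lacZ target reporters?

**Model answer**

Warming might itself affect signalling, but the controls share it. What matters is that one option assumes an intact chain between an indicator and the process it represents, under a treatment that could break the chain. Mice lacking alpha-synuclein illustrate the danger: after spinal injury they can retain more nerve fibres yet walk worse, probably because those circuits lack dopamine drive.

Nuclear Yorkie, like a spared fibre, can be present without delivering. Under TOR inhibition it becomes more nuclear and less phosphorylated, while target binding and transcription fall. The first option would record a depressed baseline as elevated.

Choose the reporters, using fj-lacZ, ex-lacZ and a minimal diap1 enhancer, with Yorkie knockdown to show that decreases are detectable. Because lacZ protein may outlast a short treatment, also measure enhancer occupancy, allowing 150–200 discs per genotype. DIAP1 protein and bantam activity are no general shortcut when TOR is manipulated, since hyperactivation lowers both without a detectable loss of Yorkie activity.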